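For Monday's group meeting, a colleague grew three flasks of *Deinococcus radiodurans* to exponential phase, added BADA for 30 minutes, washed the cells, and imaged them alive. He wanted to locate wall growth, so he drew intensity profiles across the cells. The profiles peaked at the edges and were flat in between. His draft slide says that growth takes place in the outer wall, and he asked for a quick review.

The slide would wrongly write off septal growth. Under these conditions BADA leaves septa essentially unstained although they grow, so flat profiles cannot exclude their contribution. Some of his cells are probably sisters with an invisible partition. Poor dye access might explain this, but that is untested, and the pattern itself rests on sparse evidence.

He should repeat the pulse, adding 15 µM Nile Red halfway through, and check after washing that red septa cross the green outlines. That contrast gives him his measurement, assuming the incorporated dye does not move.

He should then let the flasks double once in the incubator, confirm they do so at the usual rate, and image again. At both times he needs 40–50 freshly separated, symmetric pairs with no new ingrowth. Using ellipses fitted to the membranes, he should compare one starting cell's green and red-only lengths with those around a later pair's exterior, leaving out the newest septum. If a Mann–Whitney test supports longer red-only stretches, septum-derived wall expands. His claim about outer wall requires longer green stretches.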